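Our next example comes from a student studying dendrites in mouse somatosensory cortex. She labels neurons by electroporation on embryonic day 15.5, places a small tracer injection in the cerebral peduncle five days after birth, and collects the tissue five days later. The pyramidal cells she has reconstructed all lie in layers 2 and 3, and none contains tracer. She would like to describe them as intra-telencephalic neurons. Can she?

Look first at the layer. These are layer 2 and 3 pyramidal cells, which project within the telencephalon, so she can use that name and carry on with her dendrites.

Missing tracer misleads us in the deep layers. There, small peduncle injections skip non-callosal neurons born around day 12.5, and calling those intra-telencephalic can turn the birth order backward. You would then need to fill the corpus callosum with tracer before pruning. Her late-born, superficial sample contains none of that cohort, so she needs no further surgery.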